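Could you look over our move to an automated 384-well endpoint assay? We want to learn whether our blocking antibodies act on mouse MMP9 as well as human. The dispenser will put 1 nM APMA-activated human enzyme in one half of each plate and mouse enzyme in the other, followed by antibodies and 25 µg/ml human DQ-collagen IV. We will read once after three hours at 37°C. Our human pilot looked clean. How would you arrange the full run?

I would change the substrate to DQ-gelatin for both halves. Your pilot validates only the human enzyme. At 1 nM, mouse MMP9 reportedly produces no detectable signal from human collagen IV even when active, so every mouse well could resemble complete blockade.

Begin with a small plate without antibodies, since that observation has little published support. Test both enzymes on both substrates, with enzyme-free blanks and repeated reads. Expect only the human enzyme to brighten the collagen wells. If the mouse enzyme brightens gelatin, its collagen failure is specific to that combination. If it brightens neither, check the preparation and its activation.

Next, set up 25 µg/ml gelatin for 30 minutes, starting around 0.25 nM human and 1 nM mouse MMP9. Use dilutions to confirm that signal above background is proportional to enzyme, and keep your endpoint within the linear period.

Finally, give each half its own blanks and antibody-free controls. Where these separate clearly, calculate percent inhibition as 100 × [1 − (antibody well − blank) / (antibody-free control − blank)].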